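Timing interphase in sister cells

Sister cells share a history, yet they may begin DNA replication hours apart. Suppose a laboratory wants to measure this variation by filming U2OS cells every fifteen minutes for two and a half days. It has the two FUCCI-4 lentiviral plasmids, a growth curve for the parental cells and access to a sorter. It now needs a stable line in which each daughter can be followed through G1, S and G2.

Delete H1-Maroon1 before packaging, and build the line with the other three reporters. Although an always-visible histone is a tempting sorting marker, stable expression of this fusion can impair U2OS proliferation and so alter the intervals being measured. Evidence for this is limited, but the marker is unnecessary for staging interphase.

After confirming the map, excise it from the mTurquoise2-SLBP plasmid with EcoRI, close the purified backbone and sequence across the join. Insert SV40-driven resistance cassettes at the MluI sites, using neomycin resistance for SLBP and hygromycin resistance for Geminin/Cdt1. Transduce with the separately packaged vectors. Select for four to seven days, beginning near 200 µg/mL G418 and 150 µg/mL hygromycin and adjusting from kill curves.

Next, sort an asynchronous culture along its cycling trajectory. True G1 cells show little Geminin, moderate SLBP and modest Cdt1. Reject Geminin-low cells with the highest Cdt1 and SLBP, since many are quiescent or senescent and will divide late or never.

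Freeze stocks early, confirm that growth matches the parental curve, and run a full-length pilot, segmenting nuclei on the three merged channels.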